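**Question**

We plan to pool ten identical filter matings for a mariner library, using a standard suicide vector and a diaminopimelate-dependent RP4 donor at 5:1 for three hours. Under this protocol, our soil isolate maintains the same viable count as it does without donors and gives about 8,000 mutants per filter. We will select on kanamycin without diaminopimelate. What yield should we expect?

**Best answer**

You needn't fear donor colonies, since those plates lack their required supplement.

An excess of delivery bacteria can lower yield, as when gourd seeds soaked in overly dense Agrobacterium give fewer gene-silenced seedlings, possibly through stress. In RP4 matings, the danger is that vectors without entry exclusion permit repeated mating that kills recipients. Carrying trbK on the delivered DNA helps by preventing those deaths.

But that requires deaths to prevent, and your isolate survives these exact conditions fully. Ten separate filters don't increase any cell's exposure. Keep your vector and ratio, pool the matings, and expect roughly 80,000 colonies, with the unique insertion count to come from your usual sequencing.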